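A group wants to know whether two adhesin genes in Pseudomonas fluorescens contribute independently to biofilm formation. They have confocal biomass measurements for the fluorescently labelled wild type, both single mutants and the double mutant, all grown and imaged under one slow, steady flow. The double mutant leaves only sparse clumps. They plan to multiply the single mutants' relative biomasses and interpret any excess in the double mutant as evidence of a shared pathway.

An image records M = A + L, where A is attached biomass and L is loose material that gentle flow failed to remove. Independence predicts A(double)/A(wild type) as the product of the single-mutant ratios. It makes no such prediction for M.

Suppose, for illustration, that A is 100 for the wild type, 10 for each single mutant and 1 for the double, which is exact independence. Add L = 5 throughout. The predicted double-mutant signal becomes 15 × 15/105, or about 2, while M is 6. Settled cells have created a nearly threefold interaction, which replication preserves.

L is unknown and may vary by strain, so it must be removed physically. Increase flow through spare wild-type channels until drifting ceases and biomass plateaus without structural damage. Flush all strains at that rate for equal times with complete medium at growth temperature.

Matched fields give the retained fraction, M(after)/M(before). Resume growth flow and check the remaining clumps with SYTO 9 and propidium iodide. Test independence on viable, retained biomass, remembering that this excludes any biofilm too fragile to withstand flushing.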